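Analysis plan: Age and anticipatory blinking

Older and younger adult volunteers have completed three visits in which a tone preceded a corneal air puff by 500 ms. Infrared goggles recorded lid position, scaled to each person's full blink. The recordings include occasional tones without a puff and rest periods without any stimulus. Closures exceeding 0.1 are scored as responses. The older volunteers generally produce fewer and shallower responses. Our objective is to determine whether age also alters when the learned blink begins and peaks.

The primary timing model will include the amplitude of each individual response:

`latency ~ age_group + amplitude + factor(visit) + (1|person) + (1|person:visit)`

This is necessary because incidental lid flickers can exceed 0.1 at any moment. They account for more of the scored responses in people who condition weakly, so a simple age comparison could show altered onset and peak times even if learned blinks were timed identically. Amplitude will not be centered within person or age group, since that would leave the age contrast unadjusted.

The analysis will proceed as follows.

1. We will extract onset, peak time and peak amplitude from puff-free trials with a steady baseline and closure above 0.1. The search will end at 800 ms, allowing late peaks while limiting incidental detections.

2. We will plot amplitude against latency in each age group, looking for large blinks peaking near 500 ms and small events spread throughout. The first visit, when little preferred timing is expected, will serve as a reference. Scoring rest periods identically will estimate false detections.

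3. We will fit onset and peak separately, using a spline for amplitude if the relationship curves. If the groups barely overlap in amplitude, we will declare the adjustment unreliable.

4. We will refit without amplitude, and again with a cutoff above the scattered events, selected with age labels hidden. An effect that disappears under adjustment or the higher cutoff may reflect weak conditioning. One that remains among large, similarly sized blinks will support altered timing.

5. We will compare each person's latency coefficient of variation (standard deviation divided by mean) at both cutoffs, because adjusting means leaves the extra scatter in place.

6. We will report frequency, amplitude and adjusted timing separately, with confidence intervals. Unadjusted timing will also appear, because adjustment could conceal an age effect acting jointly on size and timing.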